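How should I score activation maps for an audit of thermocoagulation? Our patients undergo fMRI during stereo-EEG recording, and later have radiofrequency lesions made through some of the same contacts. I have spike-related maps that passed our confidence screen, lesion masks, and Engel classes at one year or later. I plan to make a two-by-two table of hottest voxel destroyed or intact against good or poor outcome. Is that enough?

That table could label successfully treated patients as expected failures. At 3 T, a contact weakens the signal for nearly 2 cm around it, and your lesions sit right at the contacts. The activation that matters may therefore appear as a fragment or a runner-up, while a distant region supplies the hottest voxel.

Use four groups instead:

1. The peak voxel is inside the lesion.
2. The peak is outside but within 2 cm, and its cluster overlaps the lesion.
3. The top cluster is untouched, but another significant cluster was lesioned.
4. No significant cluster was lesioned.

Run Fisher's exact test on groups 1 and 4 only, against Engel I–II versus III–IV. List groups 2 and 3 separately as indeterminate, even if they hold over a third of your maps. Only group 4 suggests failure. Group 1 doesn't guarantee success, and group 3 isn't established as favourable.

This reasoning rests on sparse resection data, and labs disagree. Check that it carries over by running your pooled table as a sensitivity analysis and by varying the cluster threshold.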